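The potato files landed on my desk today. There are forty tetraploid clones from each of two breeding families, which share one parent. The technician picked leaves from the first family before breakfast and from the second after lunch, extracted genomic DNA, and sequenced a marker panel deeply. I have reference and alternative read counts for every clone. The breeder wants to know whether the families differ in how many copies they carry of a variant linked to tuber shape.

One family was picked hours before the other. Would that move the ratios? It could with RNA, because alleles can respond differently to light, warmth and the clock, and I would then need a fresh, interleaved collection. These reads come from genomic DNA, though, and a clone carries the same alleles all day. Picking order needs no term in my model.

I will calculate alternative/(alternative + reference), call dosage against the expected fractions of 0, 0.25, 0.5, 0.75 and 1 with the usual depth and bias checks, and compare the families directly.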